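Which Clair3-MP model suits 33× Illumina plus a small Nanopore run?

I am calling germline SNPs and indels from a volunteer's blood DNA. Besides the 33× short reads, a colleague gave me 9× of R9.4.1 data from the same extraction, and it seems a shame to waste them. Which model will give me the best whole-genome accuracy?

Use ordinary Clair3 on the Illumina reads. At 9×, Nanopore's inconsistent indels in repeats cloud otherwise clean evidence, so joint calling may double or triple your errors, even with a depth-matched model. Combining earns its place when Illumina is under about 15×, or when Nanopore nears 30× and you care about SNPs or duplications.

Reports differ between groups, so try both routes on a truth sample outside the training set, downsampled to your coverage. Score indels and SNPs separately, and switch only if (1 − joint F1)/(1 − Illumina F1) is under one.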